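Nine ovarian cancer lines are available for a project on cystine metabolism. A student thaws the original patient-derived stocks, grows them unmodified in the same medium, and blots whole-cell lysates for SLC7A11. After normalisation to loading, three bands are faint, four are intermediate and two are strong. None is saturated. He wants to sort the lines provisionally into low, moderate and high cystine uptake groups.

A whole-cell blot counts SLC7A11 wherever it sits, although only protein at the plasma membrane imports cystine.

**Question 1. When does that make a band overstate uptake?**

It tends to do so when SLC7A11 has been added to a low-expressing line and is compared with endogenous protein. The added protein probably has to compete with other transporters for SLC3A2, which it needs to reach the surface, although this explanation is unproven. Such cells should be matched to natural lines by measured uptake, and they will usually need a stronger band.

**Question 2. Does that concern apply to these ovarian lines?**

It does not. All nine are unmodified, so every band represents endogenous SLC7A11. Among such cancer lines, abundance broadly tracks uptake.

**Question 3. How should the student group them?**

He should read the normalised blot in the ordinary way. The three faint lines go into the low group, the four intermediate lines into the moderate group and the two strong lines into the high group. These are broad predictions, which is all that provisional sorting requires.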